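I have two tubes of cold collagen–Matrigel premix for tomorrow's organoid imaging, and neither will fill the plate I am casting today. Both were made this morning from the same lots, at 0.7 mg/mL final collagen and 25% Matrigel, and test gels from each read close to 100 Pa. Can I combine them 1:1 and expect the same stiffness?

Yes, pool them and expect about 100 Pa. Equally stiff gels can give a softer blend when one is dilute collagen and the other is Matrigel, because each thins out the other's network. Your tubes have the same composition, so combining them dilutes nothing. The pool still contains 0.7 mg/mL collagen and 25% Matrigel at any mixing ratio. Keep both tubes on ice, mix gently with a chilled tip to avoid bubbles, and cast promptly. Then let the plate set at 37 °C for your usual time.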